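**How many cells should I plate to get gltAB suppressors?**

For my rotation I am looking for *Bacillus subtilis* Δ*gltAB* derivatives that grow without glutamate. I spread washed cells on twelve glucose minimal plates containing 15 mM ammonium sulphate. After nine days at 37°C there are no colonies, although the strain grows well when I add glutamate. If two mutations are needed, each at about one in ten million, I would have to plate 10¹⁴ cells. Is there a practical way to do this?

Raise the ammonium about ninefold before you plate any more cells. Your recipe suits the efficient native pathway. This species can instead make glutamate through aspartase running backwards, followed by aspartate transaminase, but that route needs far more ammonium. Useful mutants may already be sitting on your plates, unable to form colonies.

Your calculation also assumes that both mutations must be present at plating. With enough substrate, one may be sufficient to start growth. The parent may also divide a little and acquire mutations on the agar, although that explanation is inferred.

1. Pour glucose minimal agar with 134 mM ammonium sulphate (268 mM ammonium) and 74 mM urea. Alongside it, pour your usual recipe and versions with each increase alone. Expect the combination to work best. An osmotically matched plate will check for a simple salt effect.
2. Spread about 10⁷ washed cells per plate and keep them at 37°C for at least eight days.
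3. Pick early and late colonies. Mutants lacking the aspartase repressor AnsR tend to appear by about day three. Later ones can carry amplifications, so inspect read depth when you sequence.
4. Keep isolates on LB with glucose, because some may have lost fumarase and will struggle on plain LB.
5. Rebuild the mutations in the parent, separately and combined. Measure growth rates over roughly 0–300 mM ammonium beside the wild type. Expect the bypass to be less efficient and to do best around 150 mM.
6. Delete the aspartase gene from the parent and repeat the successful selection. If colonies no longer arise, they depend on that route under those conditions.

A fully rebuilt strain may grow on agar that never yields suppressors, so do not use it to validate your old plates. If everything stays blank, state the concentrations tested when you report it.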